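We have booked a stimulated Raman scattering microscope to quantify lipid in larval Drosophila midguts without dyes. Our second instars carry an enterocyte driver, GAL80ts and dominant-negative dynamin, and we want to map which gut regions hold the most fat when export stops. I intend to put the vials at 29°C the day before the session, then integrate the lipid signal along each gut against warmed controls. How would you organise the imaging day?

Enterocytes with inhibited dynamin hold extra fat only briefly, whatever instrument measures it. Droplets rise by 3 hours, are abundant at 6, and have largely receded by 24, perhaps because absorption also falters. Warming the day before could therefore give you a flat or reversed map.

Start induction on the imaging day instead. Transfer each batch, with its controls, onto prewarmed food about 6 hours before its microscope slot. The precise peak has not been established, so use an earlier session to check 0, 3, 6, 9, 12 and 24 hours on your diet.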